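A conversion factor carries the habits of the cases that produced it. Swabs and contact plates recover similar numbers of bacteria from steel. Assume that on copper and you overrate its killing, because swabs there yield far fewer colonies, probably by finishing off injured cells.

Similarly, an antibody test can, for unknown reasons, detect a much larger share of the egg in a heavily dosed biscuit than in one containing only a trace. Using the first recovery figure for the second sample can wrongly clear a product.

**Exercise**

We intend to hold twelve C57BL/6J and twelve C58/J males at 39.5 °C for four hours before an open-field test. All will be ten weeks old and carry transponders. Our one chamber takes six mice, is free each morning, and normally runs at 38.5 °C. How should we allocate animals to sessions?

**Solution**

Mixing strains looks well balanced, but extends one group's calibration to another, as from steel to copper or from rich samples to traces. The borrowed factor is the 1 °C by which C57BL/6J mice exceed the air. It underpredicts C58/J temperatures, confounding strain with heat dose.

Although cooler at rest, C58/J mice pass 40 °C at your setting and need about 33.5 °C, so the strains cannot share a run. First pilot two or three C58/J mice at 33.5 °C, adding 0.5–1 °C only after a plateau below target, until each stays within 39–40 °C throughout. Then alternate four single-strain sessions, each at its strain's own setting.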